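A weakness can stay invisible until something else makes demands. I have been reading about mice whose faulty stress-response gene is covered by an added normal copy. They look healthy, yet can die of a chemical stress that other mice survive, probably because the copy supplies only enough protein for quiet living.

Likewise, a solvent layer used to collect products from cyanobacteria is nearly harmless when they feed on nitrate, but can stunt dilute cultures on urea. Nobody knows why. In both cases, the easy condition gives false reassurance.

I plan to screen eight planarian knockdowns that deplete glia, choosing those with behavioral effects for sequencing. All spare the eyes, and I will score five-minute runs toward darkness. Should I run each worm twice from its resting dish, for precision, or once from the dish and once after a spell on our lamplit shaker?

Two quiet runs would sample the easy condition twice, and a lost reserve would show in neither. My knockdowns correspond to the healthy-looking mice, and prolonged neural activity to their chemical stress, perhaps because glia clear transmitters and waste. I could discard my best candidates.

Glia-depleted worms can navigate almost normally when rested, yet lag or fail after sustained stimulation, so I will take the second route. After a baseline, knockdowns and controls get 20 minutes at 50 to 100 rpm, 25 to 30 centimeters beneath an LED lamp. I will retest promptly and rank each knockdown by how much more it deteriorates than controls.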